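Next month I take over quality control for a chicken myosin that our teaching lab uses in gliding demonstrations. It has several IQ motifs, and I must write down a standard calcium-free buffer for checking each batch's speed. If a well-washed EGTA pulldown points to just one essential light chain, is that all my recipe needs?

I can't exclude calmodulin on that basis. Truncated human myosin-19 needs it added for full speed in EGTA, though heavily washed EGTA pulldowns enrich RLC12B instead, and surplus RLC12B slows the supplemented motor. Our chicken protein may or may not follow suit.

I'll pool candidates from parallel 1 mM calcium and 1 mM EGTA pulldowns, each controlled with an IQ deletion. Above all, I'll assay one batch in EGTA with and without calmodulin, adjusting from 4 µM. Faster, more uniform gliding puts it in the recipe, while good gliding at matching speeds leaves it out.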